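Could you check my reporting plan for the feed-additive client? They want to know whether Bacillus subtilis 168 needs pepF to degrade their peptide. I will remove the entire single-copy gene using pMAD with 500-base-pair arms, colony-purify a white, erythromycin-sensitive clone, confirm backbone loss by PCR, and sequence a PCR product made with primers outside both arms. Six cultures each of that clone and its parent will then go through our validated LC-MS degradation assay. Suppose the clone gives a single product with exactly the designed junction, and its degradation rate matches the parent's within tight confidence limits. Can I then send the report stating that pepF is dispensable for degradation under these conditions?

An unchanged rate is what we would see if pepF were dispensable, but also if our clone still carried it, so we should ask what each check establishes. White colonies, erythromycin sensitivity and the backbone PCR together make a retained vector very unlikely. The outside primers and sequence show that a correctly deleted locus exists. None of these directly asks whether the coding sequence has left the cell.

Could it survive all that? The parent has one copy, but we are putting the region through integration and excision with a replicating plasmid under selection. A duplication or rearrangement along the way could leave pepF somewhere our outside primers no longer bracket. Even with both primer sites intact, a deletion product of about one kilobase can outcompete a wild-type product of about three. Colony purification deals with a mixture of cells, but not with two alleles in one chromosome. This should be uncommon, yet it would void our whole conclusion, and a short amplicon inside the gene would detect it wherever it sat.

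The other worries bite less. Another peptidase might cover for PepF, but that still makes pepF dispensable, and we aren't claiming that it never cleaves the peptide. Poor expression in this medium is covered by our restriction to these conditions. Six cultures of one clone don't sample independent constructions, but a secondary mutation restoring exactly the parental rate would be quite a coincidence. The validated assay and tight limits take care of an important difference hiding in noise.

Before sending, let's run one PCR with both primers inside pepF on the assayed clone's verified DNA, with the parent as positive control. A retained copy is a small risk, and I expect the clone to pass. Once it is negative and the parent positive, we can confidently report pepF as dispensable under these conditions.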